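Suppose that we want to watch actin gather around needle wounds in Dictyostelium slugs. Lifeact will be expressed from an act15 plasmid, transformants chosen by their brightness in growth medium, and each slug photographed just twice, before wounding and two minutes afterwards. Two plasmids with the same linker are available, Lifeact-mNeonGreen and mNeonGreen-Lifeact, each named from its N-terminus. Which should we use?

Photobleaching is the customary concern, but two exposures give it little opportunity. More important is that the reporter is chosen in one cell state and used in another. Differentiating cells change which proteins they keep, and an exposed end can influence a protein's survival, so two equally bright designs may diverge later.

Here both fusions will pass in growth medium, but Lifeact-mNeonGreen leaves the fluorophore's own C-terminus exposed. If it fades, a modest accumulation of actin could go undetected, and we would underrate the wound response.

In Dictyostelium, mNeonGreen with a free C-terminus can lose most of its fluorescence by the slug stage, possibly through degradation. Choose mNeonGreen-Lifeact, in which the linker and peptide follow the fluorophore and the signal is better preserved. Since laboratories differ on this effect, check it before wounding anything. Image growing cells and about ten slugs per plasmid at fixed settings, subtract background, and divide median slug intensity by median growing-cell intensity. If the effect operates in your strain, mNeonGreen-Lifeact should retain the larger fraction.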